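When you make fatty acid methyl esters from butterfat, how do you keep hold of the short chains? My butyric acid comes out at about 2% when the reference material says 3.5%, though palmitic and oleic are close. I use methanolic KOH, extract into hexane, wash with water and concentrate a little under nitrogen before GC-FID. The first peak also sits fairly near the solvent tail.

You are most likely losing methyl butyrate during the nitrogen blowdown, and some in the wash, as it is volatile and slightly water soluble. Drop both steps.

- Dissolve 100 mg of fat in 5 mL of hexane, add 0.2 mL of 2 M methanolic KOH and shake for a minute, tightly capped.
- After five minutes, add 0.5 g of sodium hydrogen sulfate monohydrate to prevent saponification, centrifuge and inject promptly.
- Add methyl valerate at the start as an internal standard, and calibrate response factors, because FID underreads butyrate by mass.
- Start the oven near 40 °C with a few minutes' hold, and increase the split if the solvent tail interferes.

If it stays low, inject a quantitative FAME standard. Low butyrate there points to injection, integration or calibration.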